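Count integrated viral reporters in T cells after a week, and you might decide that a drug had failed to block integration. Yet if it also silences the reporter, you may be wrong. Untreated cultures lose copies, probably because expressing cells are outgrown, and the gap closes.

Or follow cells given a gene editor with polyethylenimine. The edited share can shrink although the edit is harmless, probably because those cells absorbed the most toxic reagent. Both populations apparently shift toward their least burdened members.

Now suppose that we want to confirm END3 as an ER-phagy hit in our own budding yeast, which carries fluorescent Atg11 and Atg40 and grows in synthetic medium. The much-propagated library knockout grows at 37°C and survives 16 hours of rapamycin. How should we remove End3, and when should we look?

Again, a burden has been carried through many divisions before assessment. End3 loss normally causes heat sensitivity, so our least burdened members are probably suppressor mutants. They make the overnight assay look safe, and copying it would waste our new strains.

Expect fresh end3Δ cells to die extensively in those 16 hours. Instead, put auxin-inducible degrons on End3 and its partner Pan1. Give 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours, including vehicle and degron-free controls. Controls should rise roughly threefold, and a defect will blunt that rise.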